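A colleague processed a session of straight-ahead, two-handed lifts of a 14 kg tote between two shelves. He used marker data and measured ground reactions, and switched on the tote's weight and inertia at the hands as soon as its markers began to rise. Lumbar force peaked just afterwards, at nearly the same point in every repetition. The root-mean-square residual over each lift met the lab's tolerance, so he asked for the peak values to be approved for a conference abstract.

The peak comes just after the tote first moves, when the shelf may still be supporting part of it. Switching on the full load then tends to make the peak premature and too large, sometimes by around a quarter. Repeatability offers no reassurance, because every repetition shares the assumption, and a whole-lift average dilutes a short error.

Before approval, he should quarter each lift and pull out the first-quarter and last-quarter peaks separately, since set-down has the same weakness with a delayed peak. He should then compare the maximum vertical pelvis residual, the model's artificial balancing force, with 5% of the maximum net external force. Lumbar values at residual spikes should not be trusted.

If the abstract depends on those peaks, he needs trials with six-axis handle load cells, applying the measured loads in laboratory coordinates in place of the tote's mass. Until then, he should call the peaks provisional and likely high. Reports from different groups disagree, so these checks will also show whether his setup is affected.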